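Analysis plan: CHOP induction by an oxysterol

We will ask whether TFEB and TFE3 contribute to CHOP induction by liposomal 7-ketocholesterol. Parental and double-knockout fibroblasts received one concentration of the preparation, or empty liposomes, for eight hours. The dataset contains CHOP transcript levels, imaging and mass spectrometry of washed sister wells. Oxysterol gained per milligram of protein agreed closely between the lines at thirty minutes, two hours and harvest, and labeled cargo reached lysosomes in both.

The primary test will be the genotype-by-treatment interaction on log CHOP expression at the common concentration, with experiment as a block.

Separate doses become necessary when a knockout internalizes less cargo, since failed delivery then resembles protection. Laboratories disagree about how consistently TFEB/TFE3 loss does this, so anyone reusing this plan should check their own cells. Our lines contained the same amount of oxysterol from the early sample through harvest. No exposure adjustment is therefore planned, and weaker induction in the knockout will be read as supporting a role after uptake.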